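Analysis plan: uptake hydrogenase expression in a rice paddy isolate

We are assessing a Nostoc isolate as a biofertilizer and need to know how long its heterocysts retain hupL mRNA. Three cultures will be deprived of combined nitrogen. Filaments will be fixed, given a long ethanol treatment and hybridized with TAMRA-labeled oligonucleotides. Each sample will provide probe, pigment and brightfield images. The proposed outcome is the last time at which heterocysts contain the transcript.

Continue collecting through at least 48 hours, even after a negative sample. Heterocysts can lose labeling around 24 hours and regain it later, probably because the new envelope temporarily excludes probes. The first blank therefore cannot define our endpoint.

Stage cells by pigment and envelope thickness, and report the labeled fraction per stage and time, without presuming that late positives are proheterocysts. Score blanks as indeterminate until ribosomal RNA probing shows access and an independent transcript assay agrees. These timings rest on one Anabaena strain, so pilot intermediate times in this isolate.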